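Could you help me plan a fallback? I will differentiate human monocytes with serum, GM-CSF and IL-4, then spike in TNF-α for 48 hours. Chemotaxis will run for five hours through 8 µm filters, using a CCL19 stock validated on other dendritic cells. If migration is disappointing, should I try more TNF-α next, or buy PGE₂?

People generally blame the chemokine first, but yours is validated. Both of your fallbacks push harder while leaving the previous stage's signals in place. When cells stall between states, the cue that brought them to the first may be holding them back from the second, and that is easily mistaken for too little stimulation.

Spiking the wells leaves IL-4 there, and IL-4 counteracts TNF-α maturation, giving less CCR7, less chemotaxis and poorer T cell activation. You could decide that your cells require PGE₂ without ever seeing what TNF-α does unopposed. I can't say how withdrawal compares with adding PGE₂, but it should come first.

Remove the IL-4 completely, as traces of 1 ng/mL still hold CCR7 down. Pellet the immature cells, including any that float, and put them through two or three large washes of cytokine-free RPMI. Then give them 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and repeat the assay before adding anything else.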